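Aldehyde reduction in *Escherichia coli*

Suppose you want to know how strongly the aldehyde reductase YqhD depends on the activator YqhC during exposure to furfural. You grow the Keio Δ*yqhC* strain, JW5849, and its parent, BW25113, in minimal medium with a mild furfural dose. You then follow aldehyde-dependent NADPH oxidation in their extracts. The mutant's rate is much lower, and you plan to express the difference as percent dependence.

First map the DNA that the mutant actually lacks. Find the construction primers' homology arms in the parent genome, and check everything between them against the current annotation on both strands. In JW5849, this interval includes the beginning of the divergently transcribed *yqhD* gene. The strain is effectively a double mutant, so its rate would be low whether or not YqhC mattered. Report it as a combined disruption. Excising the cassette will not bring the missing DNA back.

Next, rebuild the deletion within *yqhC*, sparing the intergenic region, and sequence both junctions. If the control elements are poorly defined, start one version just after the start codon and another farther inside. Agreement supports regulation, while disagreement suggests a local effect or residual YqhC function.

Assay these beside the parent, a *yqhD* knockout and an unrelated knockout carrying the same cassette. Calculate dependence as (parent − clean Δ*yqhC*) / (parent − Δ*yqhD*), assuming equal background from other reductases. The original strain's bias in activity is unmeasured, so your rebuilt strains may still show strong dependence.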